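One hour of methotrexate, a folate blocker, leaves stressed zebrafish beta cells unable to restore their antioxidant reserve fully after an oxidant pulse. Eight hours leaves no such deficit. Possibly the longer treatment also inhibits an enzyme that enlarges the pool needing to be restored, so the folate contribution disappears from view.

The general difficulty is that a drug acting in two places yields only one number. Keep that in mind for this exercise.

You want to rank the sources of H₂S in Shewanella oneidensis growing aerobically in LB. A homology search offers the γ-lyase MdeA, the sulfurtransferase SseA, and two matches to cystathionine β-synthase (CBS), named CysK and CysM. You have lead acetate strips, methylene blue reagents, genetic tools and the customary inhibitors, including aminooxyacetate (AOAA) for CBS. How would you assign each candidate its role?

The solution starts by noticing that related enzymes all feed one net measurement. Where relatives share chemistry but work in opposite directions, subtracting an inhibited sample can conceal or invert a contribution.

AOAA corresponds to methotrexate, and cysteine synthesis to the unadvertised process. CysK and CysM consume sulfide, yet share CBS's vulnerable cofactor, pyridoxal phosphate. Subtraction would list them as sources with negative output. Shorter exposure reveals the contribution hidden under methotrexate, but here the distinction calls for genetics.

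First classify each candidate by its annotated reaction. Expect 50 μM AOAA to raise H₂S even in rich medium, most likely because CysK stops consuming what MdeA makes. Then delete and complement each gene, quantifying with methylene blue normalized to density. Loss of mdeA lowers release, whereas loss of cysK raises it. Rank only the producers, and report CysK separately as a sink.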